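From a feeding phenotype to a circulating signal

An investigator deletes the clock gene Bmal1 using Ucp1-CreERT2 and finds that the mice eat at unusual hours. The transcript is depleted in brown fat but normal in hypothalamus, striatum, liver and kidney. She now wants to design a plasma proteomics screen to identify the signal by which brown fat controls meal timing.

The screen assumes that brown fat is responsible. However, this driver can also recombine in a few choroid plexus cells, which normal hypothalamic and striatal mRNA cannot exclude. That observation is only qualitative, so check it first. Survey a Rosa26-tdTomato cross under matching tamoxifen conditions, including intact ventricles, and test labeled sites for Bmal1 deletion. Simply assaying more likely organs could miss such small structures. If deletion elsewhere could explain the feeding pattern, confirm with an independent driver or local deletion before funding proteomics. Name the choroid plexus when reporting specificity.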